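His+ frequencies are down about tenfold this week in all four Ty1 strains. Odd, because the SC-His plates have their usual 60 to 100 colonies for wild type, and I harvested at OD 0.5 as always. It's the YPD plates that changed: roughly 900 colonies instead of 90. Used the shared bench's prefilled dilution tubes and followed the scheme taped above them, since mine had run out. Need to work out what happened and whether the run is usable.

My best bet is that the YPD platings were ten times less dilute than I assumed. The SC-His counts and harvest OD are normal, and all four strains shifted together, so the change is in the denominator and transposition is probably fine. At OD 0.5 I expect roughly 10^7 cells/mL, so 100 µL of a 10^-4 dilution of the culture gives about 100 colonies. Getting 900 fits 10^-3.

These are the possibilities, likeliest first:

1. The taped scheme ends one tenfold step short of mine, for example by using 100 µL into 900 µL where I use 10 into 990, or it calls for a larger plating volume. I'll photograph it, multiply out the steps and compare with the factor in my spreadsheet.
2. The tubes don't match the scheme. Adding 100 µL to 0.9 mL where it assumes 9.9 mL gives exactly this error. I'll measure a few unused tubes and ask whoever filled them. Slight underfilling or evaporation wouldn't give tenfold.
3. I skipped a step or plated the previous tube in every series. If the scheme and volumes check out, I'll go through my plate labels and any used tubes.

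If I can document the actual dilution, the run is usable. I'll recalculate with that factor, note the correction and treat the values as less precise, since colonies merge at 900 per plate and undercounting inflates the frequency. If the suspensions are still in the fridge and only a few days old, replating with fresh tubes gives a better denominator.

If I can't establish the factor or replate, I shouldn't divide by ten just because that restores the usual answer. Ratios to wild type remain informative, provided all four strains were diluted alike, but absolute frequencies will need a repeat.

Before the next run, I'll fill my own tubes, write the cumulative dilution on each plate and plate two adjacent dilutions.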